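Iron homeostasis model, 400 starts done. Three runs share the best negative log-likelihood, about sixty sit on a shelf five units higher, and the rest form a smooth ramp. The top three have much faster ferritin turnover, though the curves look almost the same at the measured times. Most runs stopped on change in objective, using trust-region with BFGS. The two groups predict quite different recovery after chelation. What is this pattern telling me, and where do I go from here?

You probably have two distinct optima, with the better one hard to reach, while the ramp is runs that stopped early. A small change in objective can just mean BFGS is crawling along a flat valley. Three hits is too few to rule out something better.

First, restart the top three, a few shelf runs and twenty ramp runs with the objective tolerance near 1e-12, sensitivity-based gradients and ODE tolerances of 1e-8 or tighter. Use log parameters and try a Gauss-Newton Hessian. If the shelf holds with small projected gradients, it is probably a real optimum, whereas if it slides down, you have one long valley. Check whether the fast solutions sit on a bound, then run another 100 to 200 starts, half of them around that group.

Next, profile ferritin turnover from both solutions to see whether a barrier separates them. Five units is a likelihood ratio of about 150, which favours fast turnover, but underestimated noise or correlated residuals can inflate that. See which data points supply the gap, since it may be just one or two.

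For now, report both chelation predictions and compare the fitted rates with published ferritin half-lives. The deciding experiment is to measure recovery at the two or three times where the predictions differ most relative to the noise.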